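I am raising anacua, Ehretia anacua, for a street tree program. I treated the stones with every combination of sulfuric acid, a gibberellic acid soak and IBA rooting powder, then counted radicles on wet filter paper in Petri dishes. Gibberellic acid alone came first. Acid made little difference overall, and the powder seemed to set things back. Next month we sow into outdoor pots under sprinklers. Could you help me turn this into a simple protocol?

Keep the acid and powder until you have tried them in those pots. With stony seed, gibberellic acid alone can win on paper yet fail in soil, where the full combination may succeed. One untested explanation is that watering removes hormone before it penetrates an intact stone.

Sow about 70 stones each of untreated, each single treatment, acid plus gibberellic acid, and all three. Scarify first, soak second and powder last. Water normally for at least two months, then write your protocol around whichever gives the most live seedlings per stone sown.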